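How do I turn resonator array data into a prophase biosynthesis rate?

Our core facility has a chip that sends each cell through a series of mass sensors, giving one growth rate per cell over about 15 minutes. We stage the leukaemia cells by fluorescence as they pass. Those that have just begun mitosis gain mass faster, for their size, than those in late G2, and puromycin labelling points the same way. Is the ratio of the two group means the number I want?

Run the array again with swelling blocked before you trust that ratio. Cells entering mitosis swell, and each sensor weighs any incoming solutes along with new biomass. Stronger puromycin labelling cannot tell you which produced the excess. Compare vehicle against EIPA, initially 10 µM, given one to four hours ahead and kept in the running medium. Provided that volume measurements confirm the block, and that labelling and G2 growth are unaffected, the treated ratio is your better estimate. Reduced labelling leaves the question open. This control has had little testing, so those checks matter.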